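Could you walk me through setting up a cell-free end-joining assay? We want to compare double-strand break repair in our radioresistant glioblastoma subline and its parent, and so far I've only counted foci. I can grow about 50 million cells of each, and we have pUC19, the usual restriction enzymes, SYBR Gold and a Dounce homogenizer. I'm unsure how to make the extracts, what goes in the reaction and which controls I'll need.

Incubate linearized pUC19 with whole-cell extract and measure its conversion to multimers on a gel.

1. Cut pUC19 with EcoRI and gel purify it.
2. Grow three independent batches of about 15 million cells per line. Wash and swell for 20 minutes on ice in two pellet volumes of 10 mM Tris pH 8, 1 mM EDTA, 1 mM DTT and protease inhibitors.
3. Dounce about 20 strokes, checking lysis with trypan blue. Add KCl to 0.3 M, leave 30 minutes on ice, and spin cold at 16,000 g for 30 minutes.
4. Dialyze against 20 mM Tris pH 8, 100 mM potassium acetate, 10% glycerol and 1 mM DTT. Snap freeze single-use aliquots.
5. Combine 20 ng DNA and 5 to 40 µg extract in 20 µl containing 50 mM Tris pH 7.5, 60 mM potassium acetate, and 1 mM each of magnesium acetate, ATP and DTT. Incubate at 37°C for 15 to 120 minutes.
6. Treat with RNase A, then SDS and proteinase K. Run on 0.8% agarose and post-stain with SYBR Gold.

Include no-extract, heated-extract, extract-only and T4 ligase controls. Compare the joined fraction at equal protein within the linear range. If nucleases smear the DNA, use less extract or try 25°C.

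Interpret the result alongside your foci, because extract joining can mainly reflect LIG3, while cells repair most breaks by classical end joining with LIG4. This varies between labs and conditions, and low magnesium tends to favor LIG4, so check yours with a DNA-PK inhibitor. If joining persists, test LIG3-depleted extract.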